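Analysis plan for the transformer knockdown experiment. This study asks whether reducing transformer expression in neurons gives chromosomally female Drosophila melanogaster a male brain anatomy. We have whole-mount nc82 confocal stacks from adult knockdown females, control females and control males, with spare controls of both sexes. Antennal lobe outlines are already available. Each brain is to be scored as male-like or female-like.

Score the protocerebral arch, ring and lateral junction first, followed by the pars intercerebralis region. The first three distinguish the sexes more strongly than glomeruli do. In unregistered slices, males show thicker neuropil above the central complex (arch), around the mushroom body peduncle (ring), and where these meet (junction). Scorers will train on spare controls and then work blind, and should identify the remaining controls almost perfectly. We will report the proportion of knockdown brains called male-like. Partial enlargement can also look male, so that call will not establish complete masculinization.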